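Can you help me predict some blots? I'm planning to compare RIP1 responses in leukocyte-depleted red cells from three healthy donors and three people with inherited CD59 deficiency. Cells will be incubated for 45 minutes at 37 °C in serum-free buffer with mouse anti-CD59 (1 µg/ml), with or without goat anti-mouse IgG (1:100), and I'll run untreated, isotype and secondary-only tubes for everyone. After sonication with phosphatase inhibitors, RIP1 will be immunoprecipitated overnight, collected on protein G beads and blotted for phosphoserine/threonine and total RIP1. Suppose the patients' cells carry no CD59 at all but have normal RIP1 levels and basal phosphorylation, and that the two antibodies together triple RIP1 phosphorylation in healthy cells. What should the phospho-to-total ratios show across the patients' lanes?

Coating a red cell with cross-linked antibody might stress the membrane enough to signal, whichever protein is clustered. For that to affect the patients' lanes, though, the antibodies would have to bind. Without CD59, the primary has no target and the secondary has nothing on the surface to cluster. Red cells also lack Fc gamma receptors, and your buffer supplies no complement.

Expect flat phospho-to-total ratios in all three patients. Untreated, isotype, secondary-only, anti-CD59 alone and anti-CD59 plus secondary should all sit at about 1 relative to untreated, matching the healthy baseline. Total RIP1 bands should be normal, and the threefold rise will appear only in healthy cells.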